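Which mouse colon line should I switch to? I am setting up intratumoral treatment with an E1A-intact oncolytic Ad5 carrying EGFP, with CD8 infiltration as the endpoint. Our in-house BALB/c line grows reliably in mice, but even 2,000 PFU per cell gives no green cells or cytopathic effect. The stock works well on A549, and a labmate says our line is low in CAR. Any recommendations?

You may already have a suitable line. Neither darkness nor a reputation for low CAR proves that the virus stayed outside. Mouse cells sometimes express E1A without detectable reporter, hexon or killing, and can still upregulate MHC I and CD80 and respond as tumors.

Let an E1A Western make the call. Run 0, 10, 100 and 1,000 PFU per cell, harvesting on days one and two. Include A549 and a well washed straight after inoculation. If bands are borderline, use RT-qPCR with a minus-RT control. Keep your line if it makes fresh E1A, and switch only if the top dose gives nothing while A549 works.

If it passes, look for MHC I and CD80 shifts against mock at around 100 PFU per cell. Analyze all live cells, since a green gate would discard your population.

This has little published breadth that I can vouch for, so pilot your own tumors with vehicle, live, UV-inactivated and unarmed virus, plus CD8 depletion. You would still need a permissive model to study spread.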